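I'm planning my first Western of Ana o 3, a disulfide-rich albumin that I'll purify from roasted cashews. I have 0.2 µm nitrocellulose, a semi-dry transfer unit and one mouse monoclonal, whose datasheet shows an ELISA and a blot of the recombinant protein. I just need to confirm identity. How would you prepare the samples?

Best answer: Notice that the datasheet blot uses different material from yours. A reagent that reads one small part of its target can fail on a close variant, and the failure looks exactly like an empty sample. People screening Listeria by PCR meet this when their reference strain carries a marker gene but almost identical isolates have lost it, so true matches get thrown out.

Your marker is a single epitope, and you don't yet know when the cashew protein displays it. A blank could send you back to redo a successful purification.

With the related peanut allergen Ara h 2, monoclonal 1C4 detects non-reduced recombinant protein but can miss the natural protein from roasted nuts until it is reduced. That is unexplained and concerns one antibody, so it only gives grounds to check yours. Others lose binding on reduction.

Don't let the disulfides or the ELISA decide for you. Make 4× SDS buffer with and without 300 mM DTT, and mix one volume of each with three of protein, both natural and recombinant. Heat for 10 minutes at 95 °C and load 2 µg per lane, leaving a gap between reduced and non-reduced samples. Stain a second gel with Coomassie to see where the protein runs in each buffer, then use the condition in which your antibody finds the cashew material.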